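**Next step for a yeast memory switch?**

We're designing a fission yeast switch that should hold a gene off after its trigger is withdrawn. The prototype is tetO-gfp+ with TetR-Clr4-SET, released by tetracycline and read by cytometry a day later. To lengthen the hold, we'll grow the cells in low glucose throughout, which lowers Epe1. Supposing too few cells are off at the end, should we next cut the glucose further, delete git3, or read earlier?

**Best answer**

All three options assume that the switch gets set properly and then slips. When you tune a component through a broad physiological signal, though, you can change the setting step as well. A disappointing endpoint may then reflect a poor start, and pushing harder on the same signal needn't help.

Your broad signal is glucose, and the setting step is silencing by the bound tether. You could spend weeks trying to prolong a state that many cells never reached. Slower division could even flatter the hold time by stretching the same number of generations over more hours.

Low glucose and git3Δ both weaken tetO-gfp+ silencing before tetracycline, although both promote spreading at a native boundary. The mechanism is unknown and the evidence is limited, so your next experiment should be cytometry without tetracycline. Compare whole distributions in low and normal glucose, include an unsilenced control, and put the off gate at the 99th percentile of GFP-negative cells. A shift toward bright means the switch is poorly set, which normalizing to time zero won't repair. In that case, move to epe1Δ in normal glucose, where cells start silenced and are mostly still off after 24 hours.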